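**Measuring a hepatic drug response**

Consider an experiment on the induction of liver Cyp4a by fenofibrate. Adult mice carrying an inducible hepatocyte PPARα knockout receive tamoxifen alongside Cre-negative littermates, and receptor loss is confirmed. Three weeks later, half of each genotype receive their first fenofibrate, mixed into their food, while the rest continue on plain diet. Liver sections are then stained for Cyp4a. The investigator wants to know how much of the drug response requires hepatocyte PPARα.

Compare the drug-induced increases directly. Subtract the plain-diet mean from the fenofibrate mean for each genotype, divide the knockout increase by the control increase, and subtract that ratio from one.

Such a comparison can understate dependence when animals eat the ligand before losing the receptor, since expression established earlier may survive for weeks. Here, fenofibrate first arrived after the receptor was gone, so no earlier drug response could carry over. The plain-diet groups account for basal expression, and the experiment needs no added withdrawal period.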